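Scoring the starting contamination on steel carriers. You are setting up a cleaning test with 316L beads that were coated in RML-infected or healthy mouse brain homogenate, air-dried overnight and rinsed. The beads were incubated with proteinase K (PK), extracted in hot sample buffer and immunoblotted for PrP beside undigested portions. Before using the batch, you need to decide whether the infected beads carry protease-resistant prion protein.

Score the batch positive if PrP persists on infected beads after PK while vanishing from matched healthy beads, even when the surviving bands have not moved. In homogenate, resistant PrP drops by 6–8 kDa, from about 25–35 to 19–30 kDa. When digested on steel, it can simply become fainter at its original positions. Calling that a failed digestion could make you discard a good batch and later pass a bad cleaner.

Set up the deciding blot as follows.

1. Coat, dry and rinse infected and healthy beads identically. Keep some of each homogenate as liquid.
2. Divide all four materials into portions with and without PK.
3. Begin with 25 µg/mL PK at 37°C for 30 minutes, shaking so that the beads stay suspended.
4. Add reducing sample buffer straight to each digest so that released fragments are kept. Heat at 95°C for 10 minutes, and continue to handle the samples as infectious.
5. Load supernatant from equal amounts of beads, probe with an antibody to the PrP core, and examine both size ranges.
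6. Verify that PK clears the healthy homogenate and shifts the infected homogenate.
7. Verify that both bead types show PrP without PK, with enough on the healthy beads for its loss to be convincing.
8. Verify that PK clears the healthy beads, which shows that adsorption alone does not protect normal PrP. If it does not, titrate the enzyme until it does.
9. Accept remaining PrP on infected beads as resistant at either position. Expect some fading, but impose no fixed ratio.

The unshifted pattern has little evidence behind it across strains, surfaces or digestion conditions, so record which pattern your own controls give. An N-terminal antibody can test whether the surviving protein is really full-length. In subsequent cleaning tests, count unshifted bands as residue and compare them with water-treated and sodium hydroxide-treated beads.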